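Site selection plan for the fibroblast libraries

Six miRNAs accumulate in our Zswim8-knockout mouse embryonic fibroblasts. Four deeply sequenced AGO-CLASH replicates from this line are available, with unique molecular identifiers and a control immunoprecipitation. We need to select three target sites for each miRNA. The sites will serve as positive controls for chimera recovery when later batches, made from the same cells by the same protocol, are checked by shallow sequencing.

We will rank sites by chimera abundance. That ranking causes trouble when the aim is to identify mammalian degradation triggers, because counts combine expression, binding and ligation efficiency and say little about the miRNA's fate. A trigger search would call for pairing and conservation filters, followed by ranking on the binding energy of the miRNA's 3′ region. Our sites only have to reappear in similar libraries. Counts measure that property directly, and an ordinary target serves perfectly well.

1. We will collapse duplicates using the molecular identifiers and retain chimeras whose miRNA and target portions can both be assigned unambiguously.

2. We will merge overlapping target fragments into sites and remove any that are similarly common in the control immunoprecipitation.

3. Setting one replicate aside, we will divide each site's count by the total chimeras in its library and multiply by one million.

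4. Within each miRNA, we will sort by the median of this value and select the three highest sites present in all three replicates. We will apply no conservation or 3′-pairing requirement, since either could remove the most dependable controls.

5. We will estimate each site's count in a shallow run by multiplying its fraction of all chimeras by the number of chimeras expected. If that gives only a handful of reads, we will increase the depth so that chance absence does not look like a failed batch.

6. Chimera recovery varies between labs, and experience with site rankings is mixed, so we will check ours. We will repeatedly subsample the reserved replicate to the planned depth and replace any site that often disappears.

The final table will give each site's coordinates and expected count range. It will describe the sites as recovery controls and make no claim that they cause degradation.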